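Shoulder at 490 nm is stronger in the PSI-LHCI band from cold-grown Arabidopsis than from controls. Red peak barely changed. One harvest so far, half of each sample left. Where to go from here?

I'd use part of what's left for pigment HPLC and start a second batch of plants now. The best bet is extra carotenoid, since cold-grown Arabidopsis commonly accumulates xanthophylls, including zeaxanthin. The main question is whether it is bound to PSI-LHCI or just travelling with it.

First, zero your existing spectra at 750 nm, normalize to the red peak and subtract the control. Positive features around 460 and 490 to 505 nm suggest carotenoid. Paired features near 470 and 650 nm suggest chlorophyll b, perhaps from LHCII, while a smooth rise towards the blue means scattering.

Extract about a third of each remainder in 80% acetone, cold and in dim light, then spin and run the HPLC, expressing each pigment per 100 chlorophylls. Without HPLC, fitting the extract spectrum gives total carotenoid and chlorophyll a/b, but won't reliably identify the xanthophylls.

Extracts count loose and bound pigment together, so put another third of both samples through a second gradient or size exclusion in about 0.03% DDM, rescan and overlay the difference spectra from before and after. A shoulder that keeps its size supports binding, whereas one that disappears while the red region holds steady suggests free or loosely held pigment. If it only shrinks, repeat the step to see whether it levels off. Report both stages, since weakly bound xanthophyll could be part of the cold response. Keep the rest at −80 °C, for a gel if chlorophyll b is up.

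Before calling it a cold effect, get three independent harvests matched for developmental stage, light and time of day. Freeze some thylakoids from each to see whether PSI simply follows the whole membrane.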